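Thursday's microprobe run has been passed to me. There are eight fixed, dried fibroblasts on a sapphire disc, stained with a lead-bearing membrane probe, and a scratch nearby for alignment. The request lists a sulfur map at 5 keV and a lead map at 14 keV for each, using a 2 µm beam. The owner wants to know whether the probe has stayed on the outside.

My instinct is to find each outline first, but that exposure could shrink these fibroblasts despite their preparation. Lead mapped later would then seem to have moved indoors. The scratch won't contract with the cell, so it cannot rescue the overlay.

All eight lead maps therefore come first, with complete spectra stored. Sulfur comes last, at minimal usable dwell, and only if I still lack outlines. I'll tune the beam on unwanted cells.

Findings elsewhere conflict, and I don't know how much movement to expect. Photographs before and after should tell me, along with any skew down the slow axis.

Once the spectra are fitted and the scratch is aligned, I'll check the outline against zinc from the lead scan. Beyond about 2 µm of disagreement, I'll cut the exposure or trust the zinc or first photograph instead.

Lead's M emission also contaminates sulfur. I'll bring a sulfur-free lead standard to scale an Lα subtraction, and switch to phosphorus if the maps don't coincide.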